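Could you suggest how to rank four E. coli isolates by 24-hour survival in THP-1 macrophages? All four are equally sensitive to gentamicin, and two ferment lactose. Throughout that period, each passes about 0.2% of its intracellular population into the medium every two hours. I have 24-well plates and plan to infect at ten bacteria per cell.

Most people would ask first whether resistant bacteria could linger outside the cells, but your isolates share the same sensitivity.

I would look harder at judging death from how many remain in one place, which fails when groups leave that place at different rates. Counts of ticks attached to a mouse, for instance, can conceal larvae that have fed and dropped off alive. In macrophages, an isolate that often exits into gentamicin looks well cleared, even when the monolayer seems healthy.

That distortion needs unequal exit, though, and yours is low and alike all day. Use ordinary gentamicin protection. After the high dose, wash, lyse and plate baseline wells. Hold the rest in low-dose gentamicin, wash and plate their lysates at 24 hours, and rank by final count divided by baseline.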